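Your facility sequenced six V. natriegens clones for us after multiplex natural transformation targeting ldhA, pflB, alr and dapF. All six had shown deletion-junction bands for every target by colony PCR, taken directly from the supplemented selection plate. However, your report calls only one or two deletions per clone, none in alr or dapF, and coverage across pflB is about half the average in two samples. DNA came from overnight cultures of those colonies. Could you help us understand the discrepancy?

Most likely, the colony PCR detected leftover transforming DNA, and the clones carry fewer deletions than the bands suggested. Donor fragments already contain the deletion junctions and get spread on the plate with the cells, so primers within the homology arms can amplify them from an unedited colony. Four edits in all six clones would also be unusually efficient cotransformation.

Mixed colonies may contribute too, because cells can be plated before edited and unedited chromosomes segregate. That would explain the pflB result if coverage drops sharply at your designed boundaries, with reads supporting both the deletion and the intact gene. If the flanking DNA is equally low, the dip more likely reflects chromosome position and replication, so compare local depth rather than the genome average.

The overnight culture could also have selected against real alr or dapF mutants, particularly if it lacked D-alanine and meso-DAP. Cells needing those supplements would lyse or be overtaken by unedited siblings. Check the alignments at all four targets for junction reads, which would also reveal deletions missed by the variant caller, though their absence won't exclude mutants in the original colony.

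To settle it, restreak the original colonies twice on selective plates with about 100 mg/L each of D-alanine and DAP containing the meso isomer. Start with the two pflB samples and test eight to twelve colonies from each. Use a junction PCR with one primer outside the donor homology arms, plus a PCR inside the deleted region, with wild-type and donor-only controls. A clean mutant gives only the junction product, a mixture gives both, and an unedited clone gives only the internal product.

If no alr or dapF mutants turn up across the six, take your best verified clone and add those deletions one at a time, supplementing from transformation onwards. The dapF deletion may still fail, because added DAP doesn't seem to rescue loss of DAP synthesis in V. natriegens, possibly owing to poor uptake. If so, supply a tightly inducible dapF before deleting the native copy, then withdraw inducer on DAP medium to test whether the mutant can live without it. For resequencing, prepare the DNA and freezer stock from the same supplemented culture.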